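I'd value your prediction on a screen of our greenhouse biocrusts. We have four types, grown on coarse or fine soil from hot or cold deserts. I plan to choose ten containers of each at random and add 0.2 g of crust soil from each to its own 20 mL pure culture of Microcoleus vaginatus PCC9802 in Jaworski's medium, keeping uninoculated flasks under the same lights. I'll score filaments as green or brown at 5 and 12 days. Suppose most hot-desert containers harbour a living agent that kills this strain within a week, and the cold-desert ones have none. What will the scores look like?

Your uninoculated flasks get no soil, so my first thought is whether soil alone could brown the filaments. But 0.2 g in 20 mL is only 1% by weight. Even soil containing 1% soluble salts would add roughly 0.1 g/L, which is trivial for this organism. The particles will mostly settle, and M. vaginatus normally lives among desert mineral grains. The cold-desert flasks also receive the same amount of soil in both textures, so any general soil effect would show there too. I don't expect it to affect your scores.

At day 5, I'd expect many hot-desert flasks to be brown or browning, with some still green where the starting dose of the agent was low. By day 12, most of those twenty flasks should be brown, from both coarse and fine soil, while the few lacking the agent stay green. The twenty cold-desert flasks and the uninoculated controls should be green on both days. You should see a clear split by desert of origin, sharpest at the second scoring.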